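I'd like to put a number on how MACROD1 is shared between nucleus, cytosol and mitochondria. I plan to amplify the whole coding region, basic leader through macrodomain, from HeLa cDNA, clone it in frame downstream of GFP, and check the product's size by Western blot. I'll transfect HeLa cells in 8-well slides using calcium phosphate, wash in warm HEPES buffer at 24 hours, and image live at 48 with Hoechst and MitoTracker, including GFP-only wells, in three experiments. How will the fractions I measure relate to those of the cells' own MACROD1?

The first thing I want to check is the order of the parts. Cloning downstream of GFP gives GFP, then the basic leader, then the macrodomain. That leader is MACROD1's mitochondrial targeting sequence, and such presequences normally need to be at the free N-terminus to engage the import machinery and cross the inner membrane. Here it sits behind about 27 kDa of rapidly folding protein.

Could enough import survive to preserve the proportions? It would have to remain nearly normal, which is very unlikely with the presequence made internal. I would expect most of the fusion to stay outside mitochondria, and the exposed basic stretch and macrodomain could favour its accumulation in the nucleus. Even if some were processed, cleavage of the leader would separate GFP from the macrodomain, so the fluorescence would no longer follow the mature protein.

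Would the controls warn me? A band at the full predicted size, roughly 62 kDa, would look reassuring, but would actually indicate that the leader had not been removed. GFP alone would also be nuclear and cytosolic, and any extra nuclear enrichment of the fusion could be mistaken for real targeting. Overexpression might further saturate import, but I consider that secondary, since even the dimmest cells carry the same blocked leader.

I therefore expect your measurements to show mostly nuclear and cytosolic fluorescence with little in mitochondria, whereas the cells' own MACROD1 should be predominantly mitochondrial. No correction factor would connect the two. I would rebuild the construct as MACROD1–GFP with the native N-terminus free, express it at low levels or tag the endogenous gene, and look for the shorter, processed product on the blot. I would then check the fractions against endogenous protein by fractionation or knockout-validated immunostaining.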